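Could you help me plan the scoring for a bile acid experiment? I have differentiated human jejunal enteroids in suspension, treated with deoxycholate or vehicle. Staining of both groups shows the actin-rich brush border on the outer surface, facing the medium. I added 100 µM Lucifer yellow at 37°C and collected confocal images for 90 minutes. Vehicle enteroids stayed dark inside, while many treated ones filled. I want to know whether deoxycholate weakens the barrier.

Use ordinary dye exclusion, and read filling as leakage. That reading can fail in differentiated basal-out enteroids, where apical efflux, probably through BCRP, concentrates Lucifer yellow in a sealed lumen. Those cultures need preloading, a retention measurement and release with EDTA. Your brush border faces the medium, however, so your enteroids are apical-out and their pumps send dye back to the bath.

1. For about 40 enteroids per condition, divide interior intensity by adjacent bath intensity at each time point.
2. Give a control sample EDTA in excess of the medium's calcium and magnesium, and image after 30 minutes. Its ratios should rise toward one.
3. Choose a cutoff that separates vehicle from EDTA controls, and call enteroids above it leaky.
4. Compare the leaky fraction between deoxycholate and vehicle across independent cultures.

Reports on active transport of this dye differ among labs, so check that each preparation's controls stay dark and then fill with EDTA. Provided they do, your images support a weakened barrier after deoxycholate.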